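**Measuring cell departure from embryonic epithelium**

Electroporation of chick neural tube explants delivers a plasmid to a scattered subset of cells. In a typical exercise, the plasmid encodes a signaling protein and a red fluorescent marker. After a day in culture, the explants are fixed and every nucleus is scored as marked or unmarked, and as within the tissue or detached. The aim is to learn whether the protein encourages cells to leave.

The baseline must come from other explants, electroporated with the marker alone and matched for size and efficiency. Unmarked cells in the experimental explant touch expressing cells and bathe in their secretions, so they may respond too. If they respond more strongly, marked cells will seem reluctant to leave, and a protein that promotes departure will be recorded as an inhibitor.

For each independent electroporation, calculate D, the detached count divided by the total count, and take three differences:

1. D(all, test) − D(all, control) gives the overall effect, which is reported first.
2. D(unmarked, test) − D(unmarked, control) gives the effect on neighbors.
3. D(marked, test) − D(marked, control) gives the effect in expressing cells, including any influence from their surroundings.

Subtraction works even when no control cells leave. A marked-to-unmarked ratio can still mislead after division by the corresponding control ratio.

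Unmarked cells may also have lost the plasmid or express it faintly. A change among them is therefore only consistent with a neighbor effect until separately labeled, never-electroporated cells are shown to respond as well.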